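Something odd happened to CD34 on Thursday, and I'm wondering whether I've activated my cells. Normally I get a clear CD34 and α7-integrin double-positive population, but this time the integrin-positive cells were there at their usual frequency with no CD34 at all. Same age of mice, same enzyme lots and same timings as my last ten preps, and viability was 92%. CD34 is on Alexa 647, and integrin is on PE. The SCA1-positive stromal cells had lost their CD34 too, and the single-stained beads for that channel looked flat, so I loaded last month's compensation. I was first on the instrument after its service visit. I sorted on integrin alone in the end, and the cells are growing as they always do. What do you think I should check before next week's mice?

Check the red laser first. Activation can't explain flat beads, and the service visit makes a detection fault likeliest.

- Run QC beads and compare the red channels with earlier reports. If they're flat, have the facility check that the laser is on, along with its delay, alignment and filters.
- If QC passes, check your experiment's detector assignment and voltage, then stain fresh capture beads with your CD34 and a working Alexa 647 or APC antibody. If only CD34 fails, replace the vial.
- If both work, Thursday was probably a temporary fault or omitted antibody.

Your sorted cells are probably fine if you kept the usual exclusion gates, and PAX7 and MYOD staining will check their purity. Run fresh compensation before taking next week's mice.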